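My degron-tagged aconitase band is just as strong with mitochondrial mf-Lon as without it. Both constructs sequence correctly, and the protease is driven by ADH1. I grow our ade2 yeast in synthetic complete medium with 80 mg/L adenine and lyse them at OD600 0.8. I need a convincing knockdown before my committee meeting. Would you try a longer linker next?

Take away the adenine before you reclone anything. In ade2 yeast, even constitutively expressed mf-Lon shows little activity against tagged proteins until adenine becomes limiting and growth slows. Your cultures never reach that state, so the unchanged band says nothing about the linker.

Grow to OD600 1.2–1.5 with 50 mg/L adenine and keep a sample. Wash, then resuspend at roughly OD600 3 in synthetic medium containing 1% glucose and 0–2 mg/L adenine. Blot hourly samples through 4 hours beside the protease-free strain. Loss should begin to show after 2–3 hours.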